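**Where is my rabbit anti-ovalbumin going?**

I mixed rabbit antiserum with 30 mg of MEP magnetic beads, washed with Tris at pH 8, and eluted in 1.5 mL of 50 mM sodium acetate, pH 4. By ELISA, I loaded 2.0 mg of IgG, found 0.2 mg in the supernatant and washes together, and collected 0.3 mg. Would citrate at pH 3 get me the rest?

**Best answer:** It is probably still on the beads. Your release is 0.3/(2.0 − 0.2), or 17%, which is unsurprising for such weak buffer at 20 mg of beads per mL. Dilute citrate at pH 3 may do no better, despite the greater acidity.

Try 0.5 M acetate instead. Combine sodium acetate at 0.08 M with acetic acid at 0.42 M, trim to pH 4, and mix the beads in 1.5 mL for ten minutes. This buffers the slurry more firmly, and the extra salt may itself loosen binding. You can hope for about three quarters in one pass and around 90% after a second. Keep the full volume, since crowding the beads reduces release.

The catch is that roughly a quarter of the eluted protein may be contaminants, so stick with the ELISA and look for albumin on a gel.

Not every lab sees this benefit. Split a loaded batch, test 0.05–1 M acetate at the same bead concentration, and adopt the lowest strength that gives you enough IgG.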